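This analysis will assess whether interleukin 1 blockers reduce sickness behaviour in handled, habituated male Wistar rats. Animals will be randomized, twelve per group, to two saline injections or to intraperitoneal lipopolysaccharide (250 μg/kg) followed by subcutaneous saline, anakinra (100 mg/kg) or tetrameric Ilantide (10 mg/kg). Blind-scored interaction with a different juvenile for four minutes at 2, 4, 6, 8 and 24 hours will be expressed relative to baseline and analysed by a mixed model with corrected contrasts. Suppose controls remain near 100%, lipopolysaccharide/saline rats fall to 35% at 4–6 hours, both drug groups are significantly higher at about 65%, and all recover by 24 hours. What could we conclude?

If this result were misleading despite normal controls, the likeliest unseen step would be a drug raising social interaction independently of sickness, since no group receives drug without lipopolysaccharide. Such an effect would have to supply about 30 percentage points of baseline activity in ill animals. Anakinra is not a recognised stimulant, and its effect fits the established role of IL-1 in sickness behaviour. Ilantide is less well characterised, but substantial stimulation by an antagonist-derived peptide is a less likely explanation than reduced sickness.

Another possibility is that some intraperitoneal injections entered the gut or fat, leaving those rats barely challenged and apparently protected. Moving a group mean from 35% to 65% would require failed injections in roughly five or six of twelve animals, in both drug groups but not the saline group. That is improbable after randomization, and it would show as a cluster of unaffected individuals. Repeated testing is also a poor explanation, because the juveniles change and controls stay near 100%.

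The supported conclusion is that anakinra and tetrameric Ilantide, at these doses, each partially reduce lipopolysaccharide-induced social withdrawal at 4–6 hours, recovering a little under half of the deficit (30 of 65 points). This is consistent with IL-1 contributing to the behaviour. It does not establish equal potency, a site of action in the brain, or that Ilantide acts solely through the IL-1 receptor. Recovery in every group by 24 hours is expected as the challenge resolves.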